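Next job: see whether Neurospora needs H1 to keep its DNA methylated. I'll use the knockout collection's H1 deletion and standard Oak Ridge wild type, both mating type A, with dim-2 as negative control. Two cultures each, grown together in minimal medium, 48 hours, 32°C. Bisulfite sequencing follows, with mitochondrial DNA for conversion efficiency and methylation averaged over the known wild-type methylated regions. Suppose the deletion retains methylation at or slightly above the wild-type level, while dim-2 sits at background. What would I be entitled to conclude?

I'll start with the DNA in the culture. After 48 hours of growth, nearly all of it is newly replicated, and the deletion strain has already been through many divisions. Methylation left over from an ancestor with H1 would have been diluted away, so what I measure is being actively maintained.

Could something else in that strain's genome be responsible? The knockout collection was made in the Oak Ridge background, so differences should be few. To reverse my conclusion, one would have to restore methylation almost completely in a strain that would otherwise lose it, which is unlikely. A background difference could plausibly shift the level slightly, so it matters only for interpreting the small increase. The sequencing reads will also let me confirm that the H1 gene is absent.

Next comes bisulfite treatment, where any unmethylated cytosine that escapes conversion is counted as methylated. Mitochondrial DNA checks this within each sample, and dim-2 at background shows that these same AT-rich nuclear regions convert properly. Failed conversion would have to be large and confined to the deletion samples to mimic wild-type methylation, and their mitochondrial reads would expose that.

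Finally, mapping discards some repetitive reads, and averaging leaves behind both local variation and everything outside the known regions. Mapping losses should be similar in these closely related strains. A few regions could lose methylation unnoticed, but widespread loss would require equally large gains elsewhere in the set, which a per-region plot would readily show.

I would conclude that H1 is not required to maintain overall DNA methylation at normally methylated regions in vegetative Neurospora under these conditions. I would describe the slight increase as an observation, attributing it to H1 loss only if it tracked with the deletion in a cross or disappeared on complementation.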